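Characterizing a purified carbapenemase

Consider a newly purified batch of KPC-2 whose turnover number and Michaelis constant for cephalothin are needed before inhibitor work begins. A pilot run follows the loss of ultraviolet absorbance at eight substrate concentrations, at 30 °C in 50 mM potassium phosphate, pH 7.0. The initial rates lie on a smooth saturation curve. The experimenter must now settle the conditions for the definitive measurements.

Run the definitive assays in 10 mM HEPES, 150 mM NaCl and 0.1 mg/mL BSA at pH 7.0, with less than 0.5 mM phosphate carried in from stocks. Phosphate is a competitive inhibitor of KPC-2, probably because it occupies the pocket for the substrate's carboxylate. Its Ki is roughly 7 mM, and Km,app = Km(1 + [phosphate]/Ki). The pilot buffer therefore inflates Km severalfold, and would do likewise to inhibitor IC50 values, while hardly changing kcat. The curve keeps its shape, so goodness of fit offers no warning. Concentrated HEPES also raises Km and should be avoided.

To verify a buffer, collect replicate curves at concentrations [B] from 10 to 100 mM, holding pH constant and equalizing ionic strength with NaCl. Fit them jointly to v = Vmax[S]/(Km(1 + [B]/Ki) + [S]), and test against mixed inhibition with an F-test. A Km that increases while kcat stays level signals competition. Choose a concentration far below Ki, and compare results only with constants obtained in matching buffer and salt.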